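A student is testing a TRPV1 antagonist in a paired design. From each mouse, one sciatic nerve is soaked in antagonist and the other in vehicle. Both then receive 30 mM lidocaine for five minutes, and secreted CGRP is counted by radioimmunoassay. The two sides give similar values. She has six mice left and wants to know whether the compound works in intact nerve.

**1. Do the similar values show that the antagonist is inactive?**

No. At 30 mM, even deleting both TRPV1 and TRPA1 can go unnoticed. Normal nerves release less than they do at 10 mM, and a channel-independent process, fed partly by intracellular calcium stores, supplies CGRP anyway. Pairing reduces variation between animals, but neither pairing nor a different immunoassay changes what drives secretion.

**2. How should she use the remaining mice?**

She should commit all six to 10 mM lidocaine, made with 2.71 mg/mL anhydrous hydrochloride in synthetic interstitial fluid at pH 7.4. After a 30-minute wash at 32°C, each nerve gets two five-minute baselines, one five-minute stimulus and a five-minute recovery, with antagonist or vehicle present. She subtracts the second baseline from the stimulated fraction and compares sides with a Wilcoxon signed-rank test.

**3. What would an effective compound do?**

Complete TRPV1 block should approach the effect of deletion, leaving roughly a tenth of the response or less. Incomplete block should leave more. Neither outcome proves selectivity, because TRPA1 loss suppresses release equally well.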